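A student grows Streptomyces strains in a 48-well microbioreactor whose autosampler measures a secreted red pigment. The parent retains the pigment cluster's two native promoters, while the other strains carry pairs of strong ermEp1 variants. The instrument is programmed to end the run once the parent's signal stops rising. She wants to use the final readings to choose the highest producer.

1. Why might the final readings mislead her?

Constitutive replacements can delay production by roughly half a day and prolong it for days, so the run may stop too soon.

2. How should she reprogram it?

She should sample at least every 12 h for 96 h or more, until every strain plateaus, and compare individual maxima. This also tests the delay, for which evidence is limited.

3. Could promoter strength alone identify the winner?

No. Timing and balance between operons also matter. She should track each promoter with a reporter over time and select on pigment.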